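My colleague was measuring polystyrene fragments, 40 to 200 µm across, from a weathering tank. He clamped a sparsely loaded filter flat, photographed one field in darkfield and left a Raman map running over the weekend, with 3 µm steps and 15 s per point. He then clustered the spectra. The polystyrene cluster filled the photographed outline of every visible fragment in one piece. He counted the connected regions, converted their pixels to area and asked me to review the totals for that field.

Counting clustered polymer pixels is the usual approach, and its weakness is that faint spectra go unassigned. In fast maps, rims drop out, some particles break into patches and others disappear. Roughly half the count and two thirds of the area can be lost. The remedy then is to take number and size from a validated optical image and identify each particle with a central spectrum of about 20 s.

Here, however, the cluster fills every photographed outline in one piece. The long exposures and fine steps have captured the edges, and no visible fragment is missing. His analysis is appropriate, and he should finish it as planned.

1. Match the cluster's mean spectrum to a library, so that the polystyrene assignment is documented.
2. Count each connected polystyrene region as one fragment, using a consistent rule for any that cross the field boundary. The sparse loading makes merged neighbours unlikely.
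3. Multiply each region's pixel count by 9 µm², the area represented by one point on a 3 µm grid.
4. Add those areas and report them with the count, field size, step and exposure. State that the totals describe this field.

He should neither scale the numbers upwards nor label them probable underestimates. Measuring every centre again would add little, because each has already received an exposure close to that used for individual identification.

How well mapping performs differs from one laboratory to another, so the agreement is worth recording. He can save the overlay and quote the mapped area divided by the optical area of the confirmed fragments, using the data already in hand. Anyone adopting his procedure should make the same check, especially after shortening the exposure or widening the steps. For this field, I would accept his totals.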